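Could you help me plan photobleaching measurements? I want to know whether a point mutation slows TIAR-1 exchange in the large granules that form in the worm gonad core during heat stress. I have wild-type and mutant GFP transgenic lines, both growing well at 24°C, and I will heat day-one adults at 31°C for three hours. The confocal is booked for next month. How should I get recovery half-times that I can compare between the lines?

First change how you grow the worms, or you will have little to bleach. After rearing at 24°C, expect large core granules in fewer than one animal in ten, although oocyte granules look normal.

Raise both lines at 20°C from hatching, using endogenous tags if expression fades. A short cooldown may not suffice. The effect has had little independent testing, so confirm before your booking that most heated wild-type cores respond. Then bleach similarly sized granules immediately after heating, correct for background and imaging losses, and compare fitted half-times with animals as replicates.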